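How does a detector know which molecule it is looking at? Often it doesn't.

Jumping insects have skeletal springs containing resilin, an elastic protein that fluoresces blue. So does the cuticle around it. In a confocal image of a thick spring, counting everything blue therefore tends to exaggerate the resilin, and a stain is needed to tell them apart.

Biochemists watch the nitric oxide donor S-nitrosoglutathione break down by its falling ultraviolet absorbance. With a thiol and enough selenite, later products absorb at that wavelength too, so a finished reaction can look stalled.

Both measurements give one substance credit for two. Consider how that bears on a scheduling decision.

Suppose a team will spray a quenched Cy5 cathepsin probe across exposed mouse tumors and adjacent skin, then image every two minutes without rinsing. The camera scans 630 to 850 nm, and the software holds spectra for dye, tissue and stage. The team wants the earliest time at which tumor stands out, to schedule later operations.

Here the uninvited contributor is intact probe, which still glows faintly. Like cuticle, it lights up the wrong places, and like the reaction products, its contribution changes with time. Counted as activation, it brightens normal tissue and could persuade the team to wait longer than necessary.

No extra stain may be needed, because intact and activated probe can differ in spectrum, although the evidence comes from one probe and instrument. The team should record the first on skin immediately after spraying and the second on tumor at peak activation, near 30 minutes, removing each site's autofluorescence. Provided the shapes differ reproducibly, both belong in the unmixing library, and the waiting time should come from the activated component alone.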